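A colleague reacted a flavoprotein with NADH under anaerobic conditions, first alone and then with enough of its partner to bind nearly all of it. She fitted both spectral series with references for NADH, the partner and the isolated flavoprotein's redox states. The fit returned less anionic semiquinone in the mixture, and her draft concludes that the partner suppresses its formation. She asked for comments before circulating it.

The semiquinone reference came from free protein, whereas almost all the flavoprotein in the mixture was bound. Her fit handles overlap from hydroquinone and NADH, but it treats the radical's spectrum as fixed. A partner can weaken that spectrum while raising the yield, so even the direction of her conclusion is open.

The essential addition is a spin count by electron paramagnetic resonance (EPR). She should freeze both reactions at matched endpoints, include resting protein as background, and read their double integrals against standards of known radical content. All samples need the same nonsaturating settings.

To explain any disagreement with the fit, she should prepare semiquinone by anaerobic dithionite titration and add partner without further reductant. If absorbance quickly falls below the dilution-corrected sum of the separate spectra, while the spin count holds and the partner stays unreduced, binding is the likely cause.

Such masking has been characterized in only one protein pair, and its size here must be measured. I would hold the claim of suppression until the EPR yields are available.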